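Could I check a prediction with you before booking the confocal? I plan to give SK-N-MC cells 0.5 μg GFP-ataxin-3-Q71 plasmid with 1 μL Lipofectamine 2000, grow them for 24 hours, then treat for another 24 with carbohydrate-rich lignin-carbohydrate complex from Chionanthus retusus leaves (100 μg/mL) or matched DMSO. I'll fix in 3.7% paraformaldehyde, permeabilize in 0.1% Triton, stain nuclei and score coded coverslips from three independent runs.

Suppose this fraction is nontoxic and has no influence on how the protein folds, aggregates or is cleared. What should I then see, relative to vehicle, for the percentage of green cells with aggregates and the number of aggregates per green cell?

My first thought is whether the leaf fraction could change transfection, since a polymer might interfere with lipid–DNA complexes, and aggregation depends strongly on expression level. But it arrives 24 hours after the plasmid, when uptake is largely finished and both groups have been treated identically. Scoring only green cells also allows for differences in how many were transfected. The fraction would have to shift expression per cell substantially during the second day, and I see no reason to expect that from a nontoxic treatment that leaves clearance alone.

I also wonder about lignin autofluorescence passing for green puncta. That would require particles to survive the washes, sit within cells and rival GFP inclusions in brightness. A carbohydrate-rich fraction should mostly wash away, and any residue should be comparatively dim at 488 nm. A treated, untransfected coverslip would confirm this easily.

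So I expect both the percentage of green cells with aggregates and the number of aggregates per green cell to match vehicle, with treated-to-vehicle ratios near 1, within ordinary variation between runs.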